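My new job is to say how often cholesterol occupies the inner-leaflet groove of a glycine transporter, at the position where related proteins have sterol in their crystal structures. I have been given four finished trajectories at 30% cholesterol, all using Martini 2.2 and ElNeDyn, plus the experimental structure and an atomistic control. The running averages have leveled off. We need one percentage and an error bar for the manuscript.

These counts come from cholesterol fitting between side chains, while ElNeDyn secures only the backbone. One tyrosine wrongly pointing into lipid could give me a converged but misleading percentage. Before averaging, I will plot how far each bulky lining residue's tip sits from the core, against the mapped experimental value and the control. If everything matches, I can proceed. If a residue escapes only in Martini, and binding changes with it or native frames are too rare to tell, I will restore it, restrain that internal distance through equilibration and production, and report both results.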